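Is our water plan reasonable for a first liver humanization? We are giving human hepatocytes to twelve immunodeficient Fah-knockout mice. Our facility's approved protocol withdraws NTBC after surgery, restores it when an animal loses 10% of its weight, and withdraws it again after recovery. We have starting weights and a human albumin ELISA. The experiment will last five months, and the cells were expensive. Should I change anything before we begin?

Keep your weight-guided protocol. It is an established way to manage these animals.

Waiting for weight loss becomes dangerous in Fah-knockout rats. They survive only about ten days without NTBC, and their weight does not reliably reflect liver damage. They need rescue on dates calibrated beforehand, such as 7 days at 0.2 mg/L followed by 4 days at 5 mg/L, beginning a week before transplantation. Stretching that low phase to nine days can kill about half of them.

Your recipients are mice, which typically survive four to eight weeks after withdrawal. That slower decline leaves time to see weight fall and respond, so you can proceed as follows.

1. Keep the mice on your colony's maintenance dose until the protocol calls for withdrawal, and record a fresh reference weight for each.
2. Precondition and transplant according to your facility's mouse procedure.
3. Withdraw NTBC as planned. Injury to the Fah-deficient host cells gives the human cells their growth advantage.
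4. Inspect the animals daily and weigh them at the approved frequency, more often once weight starts to slip.
5. Restore NTBC at your 10% threshold, or sooner for hunching, lethargy, or dehydration. Apply your humane endpoints to any mouse that fails to recover.
6. Once weight and condition have returned and the prescribed recovery period is over, record a new reference weight and withdraw again.
7. Measure serum human albumin about monthly, using an assay that does not detect mouse albumin. A sustained rise indicates an expanding graft.
8. At the end, stain whole sections from several lobes for a human marker and calculate the positive fraction, since engraftment can be patchy.

Your weight charts will show whether mice rebound after each rescue. As long as they do, you have no reason to redesign the cycling.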